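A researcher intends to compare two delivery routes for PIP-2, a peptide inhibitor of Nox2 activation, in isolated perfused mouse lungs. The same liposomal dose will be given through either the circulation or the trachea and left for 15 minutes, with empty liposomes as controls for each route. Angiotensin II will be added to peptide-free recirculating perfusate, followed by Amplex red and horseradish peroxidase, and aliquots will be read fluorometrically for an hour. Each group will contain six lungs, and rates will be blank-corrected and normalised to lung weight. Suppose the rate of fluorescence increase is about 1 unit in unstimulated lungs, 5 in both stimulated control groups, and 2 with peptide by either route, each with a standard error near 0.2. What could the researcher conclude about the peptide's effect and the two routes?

Angiotensin II raises the rate from 1 to 5 units, an increment of 4. With peptide, the increment is 1, so either route removes about 75% of the stimulated signal, or 60% of the total. The 3-unit fall is roughly ten times its standard error of about 0.28, and the matching empty-liposome groups show that the delivery procedure does not account for it.

One possible concern is that the peptide interferes with detection, by scavenging hydrogen peroxide or inhibiting the peroxidase. That would require enough peptide in the perfusate to compete with an efficient enzyme trap. The assay perfusate starts free of peptide, and any that washes out of the lung would be greatly diluted, so this is unlikely to explain so large a fall.

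A second is that equal effects could conceal unequal delivery. If the dose is near the top of the response curve, both routes could give the same inhibition with different tissue concentrations. This is quite possible, but it limits only claims about delivery efficiency, leaving the comparison at this dose intact.

The researcher could conclude that liposomal PIP-2 suppresses angiotensin II-stimulated oxidant release into the perfusate by about three quarters, consistent with inhibition of Nox2 activation, and that both routes work similarly at this dose after 15 minutes. The 95% interval for the route difference is roughly ±0.6 units, or 15 percentage points of inhibition, so a large difference is excluded while a small one remains possible.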